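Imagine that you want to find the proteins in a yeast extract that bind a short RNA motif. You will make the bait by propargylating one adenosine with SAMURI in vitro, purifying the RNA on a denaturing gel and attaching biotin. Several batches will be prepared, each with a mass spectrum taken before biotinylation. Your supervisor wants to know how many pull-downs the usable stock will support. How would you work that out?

The gel sits between the reaction and the mass spectrometer, and that is what an RNA chemist would spot. Fresh from the reaction, a short RNA propargylated at adenosine N3 has gained 38 daltons. After gel purification, the gain is 28. Yet the RNA still clicks. Count only the batches at plus 38, and you may tell your supervisor that you have no bait when you have plenty.

Where do ten daltons go? We think water opens the ring, adding eighteen, and formyl loss removes twenty-eight. That is an inference from masses and reactivity. Whether the workup pushes the process along or merely provides the hours is an open question.

The change is known in short, related RNAs, so check for it in your motif. Measure each batch directly after its one-hour reaction and again once purified. If you digest any purified material, search at m/z 296.13. Then click a portion with biotin azide and compare its migration with unclicked product. Include the plus 28 batches that react, and budget your pull-downs from the amount that becomes biotinylated.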